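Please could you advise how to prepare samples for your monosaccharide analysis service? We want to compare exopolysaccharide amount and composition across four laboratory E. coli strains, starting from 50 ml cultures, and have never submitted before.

The usual submission is cell-free, dialysed, freeze-dried polysaccharide, ideally 1 to 5 mg per sample. I can't speak for the facility, so confirm its minimum amount and shipping requirements before starting.

Grow three independent cultures per strain under identical conditions, plus an uninoculated medium blank. Use minimal medium, such as M9 with glycerol, because yeast extract contributes polysaccharides. For colanic acid, 30°C generally gives better yields than 37°C. Record each culture's volume and final OD600.

Heat the whole cultures at 100°C for 15 minutes to release attached material, since strains can differ in how much they shed. Cool, and spin at about 12,000 g for 30 minutes. If you want only shed polysaccharide, skip the heating, spin at 15,000 g and take just the clear top zone, as cells with attached colanic acid can resist pelleting. Avoid filtering, which can remove polymer. Add three volumes of cold ethanol to the supernatant, leave overnight at 4°C and spin again. Redissolve the pellet in water, dialyse for two days with several water changes (3.5 kDa cutoff), and freeze-dry in preweighed tubes. Non-mucoid strains may yield very little, so try one first and scale up if needed.

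Send labelled tubes with their weights and your method. Request both neutral sugars and uronic acids, since colanic acid contains fucose, galactose, glucose and glucuronic acid. Compare amounts as measured sugar per ml per OD unit, because dry weight includes residual protein and salt.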